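An outcome that requires only a little activity looks the same whether a little or a lot remains.

Dendritic cells display peptides to T cells on MHC-I molecules. Chloroquine can reduce the number of these molecules, yet cells loaded generously with peptide still provoke a normal response, probably because the remaining display is more than the T cells need.

Sea urchin embryos need β-catenin to switch on skeleton-forming genes, but a short spell of production after fertilization is enough. Stop production slightly late, and those genes come on almost as usual. In both examples, the test is too easy to reveal the loss.

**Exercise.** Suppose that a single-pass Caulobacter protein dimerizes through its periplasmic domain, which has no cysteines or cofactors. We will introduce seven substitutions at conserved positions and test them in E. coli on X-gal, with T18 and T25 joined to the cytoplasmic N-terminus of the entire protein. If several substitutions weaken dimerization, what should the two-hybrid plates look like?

**Solution.** Here too, damage is judged by a distant consequence that residual activity might fully support. The substitutions match the drug and the late block, while blue color matches the T cell response and gene activation.

All seven might look like wild type, making important residues seem dispensable. This happens with full-length E. coli MreC, perhaps because anchoring concentrates the fusions or host partners link them. A Caulobacter protein may lack such partners in E. coli, but would still be anchored, so masking is a suspicion worth testing.

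Make the primary constructs from the whole periplasmic region, starting at the helix's periplasmic edge. Tag the N-terminus, add no signal peptide so that it remains cytoplasmic, and mutate both fusions. Require a strong wild-type signal, turning to full-length crosslinking if there is none. Then plate both designs together. A masked defect should appear as a pale domain pair, intact by immunoblot, beside a blue full-length pair.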